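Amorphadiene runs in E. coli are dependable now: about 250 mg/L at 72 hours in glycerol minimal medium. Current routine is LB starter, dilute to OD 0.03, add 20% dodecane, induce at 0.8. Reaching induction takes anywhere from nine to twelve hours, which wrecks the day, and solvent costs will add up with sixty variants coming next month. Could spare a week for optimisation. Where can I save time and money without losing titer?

I'd move the slow growth overnight and halve the dodecane. The variable wait probably comes from LB cells adapting to minimal medium, so grow the starter in your production medium. Inoculating at OD 0.1 to 0.2 from a still-growing starter should get you to 0.8 in roughly four to six hours. Set up three starter dilutions the evening before so one is ready.

Use the week for one triplicate comparison against your current routine:

- Test the adapted starter alone.
- Try it with 10% and 5% dodecane. I'd expect 10% to hold titer, while 5% is harder to sample cleanly.
- Try inducing at inoculation. This removes the wait entirely, though early pathway expression can hurt growth.
- If you use IPTG and the host metabolises lactose, try autoinduction with 0.05% glucose and 0.2% lactose alongside your glycerol.

Sample at 48 and 72 hours, since the earlier point may be enough to rank variants. Calculate titers per litre of culture, because smaller overlays concentrate the product.

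For sixty variants, scaling down saves most: 5 mL cultures in glass tubes at 10% overlay need only 90 mL of dodecane for triplicates. Include that format in the trial, keeping flasks if titer suffers. Run the parent in every batch and confirm your best five variants in flasks.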